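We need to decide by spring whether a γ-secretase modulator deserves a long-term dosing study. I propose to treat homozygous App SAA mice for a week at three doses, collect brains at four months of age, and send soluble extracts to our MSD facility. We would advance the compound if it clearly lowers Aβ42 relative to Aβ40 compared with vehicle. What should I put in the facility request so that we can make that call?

Specify the V-PLEX 4G8 kit. Your decision rests on still being able to quantify Aβ42 after the drug lowers it, and in four-month-old homozygous App SAA brain this kit is more sensitive than its 6E10 counterpart, though the margin is uncertain. The facility may suggest 6E10 because your mice carry the Arctic mutation within the 4G8 epitope, but following that logic would cost you sensitivity. Ask for undiluted TBS supernatants on 4G8 plates, with both concentrations reported, and base your call on Aβ42/Aβ40 at each dose relative to vehicle.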